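How can populations with one shared history be given wildly different dates for it? Geneticists date a range expansion from a peak in the distribution of DNA differences between individuals. If there are two such peaks and the model permits one, it follows whichever dominates at each site, and can still pass its fit test.

A model that is too rigid can thus turn what it omits into apparent variety.

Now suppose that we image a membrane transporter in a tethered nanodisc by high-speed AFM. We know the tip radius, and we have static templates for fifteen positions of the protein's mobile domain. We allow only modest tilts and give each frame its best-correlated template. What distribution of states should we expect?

We too have permitted just one of something, namely one pose per frame, so any further poses must be explained by other means. Our frames correspond to the sampling sites, and our states to the dates. The disc moves between scan lines, roughening each outline differently. Because all pixels count equally, those edges can outvote the domain. Expect wrong assignments and probably too broad a distribution, despite the known tip and limited tilt.

A geneticist can date each peak separately, but a single scan line says too little to fit alone. So we simulate the motion, giving every line a fresh displacement with standard deviations of 0.9 nm sideways, 2.5° in tilt and 5° in-plane. We train a classifier and denoiser on distorted and clean pairs, assign the state, and only then fit its orientation to the denoised image.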